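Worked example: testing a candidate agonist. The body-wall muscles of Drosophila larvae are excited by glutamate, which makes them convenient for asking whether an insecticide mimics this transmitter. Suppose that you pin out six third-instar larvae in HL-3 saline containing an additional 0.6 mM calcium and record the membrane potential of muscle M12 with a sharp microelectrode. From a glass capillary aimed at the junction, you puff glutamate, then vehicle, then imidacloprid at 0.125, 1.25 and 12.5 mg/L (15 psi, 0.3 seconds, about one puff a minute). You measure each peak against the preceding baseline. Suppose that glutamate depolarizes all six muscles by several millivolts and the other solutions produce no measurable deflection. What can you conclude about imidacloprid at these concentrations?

The imidacloprid starts in the capillary at about 0.5, 5 and 50 µM. These concentrations are well below its water solubility, and it is stable over a recording and unlikely to be lost appreciably to glass. On ejection, some mixes into the bath, so the junction sees less than the nominal concentration. A closely aimed puff probably dilutes it only a few-fold, however, against a hundredfold tested range. Glutamate's effect shows that this route reaches the receptors, which face the extracellular space.

At the muscle, a response could be missed if the preparation had faded, because imidacloprid always comes last. Hiding a glutamate-sized response would require nearly complete loss of sensitivity in all six larvae within minutes. These receptors recover from desensitization far faster than the one-minute interval, and larval muscles in HL-3 ordinarily remain responsive for much longer than this sequence. With a stable resting potential, rundown is an unlikely explanation, and a closing glutamate puff would confirm that directly.

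Finally, any channels that opened would pass current through the same membrane that converted glutamate's action into several millivolts. The absence of a deflection fits the pharmacology, since imidacloprid targets nicotinic acetylcholine receptors, found mainly in the insect central nervous system.

The conclusion is that brief puffs of imidacloprid at pipette concentrations of 0.125 to 12.5 mg/L do not detectably depolarize M12, and so do not mimic glutamate at this junction under these conditions. Receptor block, altered transmitter release and effects of prolonged exposure were not tested.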